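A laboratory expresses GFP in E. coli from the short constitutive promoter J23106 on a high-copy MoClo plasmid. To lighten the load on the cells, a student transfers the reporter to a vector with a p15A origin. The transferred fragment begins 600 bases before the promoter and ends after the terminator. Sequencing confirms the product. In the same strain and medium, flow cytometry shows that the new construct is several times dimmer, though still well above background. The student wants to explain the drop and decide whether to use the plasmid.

A hasty diagnosis would blame the promoter's new surroundings and send the student off to rebuild a sound plasmid. That explanation applies when a move changes the DNA just upstream of a short promoter. RNA polymerase contacts this region, so even a different four-base assembly scar can shift expression tenfold or more.

Here the promoter traveled with 600 bases of its own upstream DNA. Its scar is unchanged, and the new vector begins far beyond the region that polymerase touches. The ordinary reading therefore holds: a p15A plasmid has fewer copies per cell, and fewer gene copies make less GFP.

Proceed as for any change of origin. Grow both strains and a nonfluorescent control to the same density, take geometric means, and subtract the control from each. Divide the old corrected signal by the new one to obtain the fold drop. If the explanation needs confirming, compare plasmid copy numbers by qPCR, remembering that expression need not scale exactly with dosage. Use the new plasmid if its signal is sufficient for the assay.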